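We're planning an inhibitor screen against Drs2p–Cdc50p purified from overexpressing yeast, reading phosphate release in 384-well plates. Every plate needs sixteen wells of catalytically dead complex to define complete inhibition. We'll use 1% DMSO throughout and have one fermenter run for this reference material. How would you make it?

You need an alteration that stops one activity and preserves everything else. Because activities share structure, such alterations often overshoot. A standard double mutation meant to stop the scaffold protein TKS5 binding lipids also breaks a protein association, exaggerating how much its location depends on lipids.

Your equivalent would be a mutation that removes the complex along with its activity. You would run short, and losing any accompanying ATPase could set the baseline too low, making complete inhibitors look partial.

The obvious choice, D560N at the phosphorylated aspartate, does leave both subunits very scarce, although why is unsettled. Make E342Q, which blocks dephosphorylation and purifies as well as wild type. Before booking the fermenter, compare pilot eluates from equal culture volumes. Look for matching amounts of both subunits, similar background, and no stimulation by phosphatidylinositol-4-phosphate with phosphatidylserine present.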